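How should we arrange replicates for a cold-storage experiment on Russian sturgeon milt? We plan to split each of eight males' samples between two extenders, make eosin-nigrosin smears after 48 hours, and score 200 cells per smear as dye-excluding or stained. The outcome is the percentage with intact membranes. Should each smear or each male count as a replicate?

Differences among males would be most people's concern, but splitting every sample between both extenders controls for them.

You are also reading cells through a dye that could alter them, which causes bias when size or shape is the outcome. Plain eosin swells Russian sturgeon sperm heads, as Diff-Quik does despite fixation, and no tested timing gives a true head with a clear tail. That is why measuring them calls for Spermac.

Your outcome is dye exclusion, however, and eosin-nigrosin remains suitable for scoring membrane integrity in this species. Keep your usual staining and count the male as the replicate. Calculate one percentage per male per extender, pooling any duplicate smears, and analyse the eight paired differences. The eosin-nigrosin scores can go into that analysis as they stand.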